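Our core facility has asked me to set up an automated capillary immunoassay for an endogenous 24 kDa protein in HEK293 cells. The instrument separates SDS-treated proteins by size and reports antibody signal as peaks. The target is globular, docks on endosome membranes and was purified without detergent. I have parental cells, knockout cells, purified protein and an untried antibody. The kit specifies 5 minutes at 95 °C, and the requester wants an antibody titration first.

A titration won't help if the target has already been lost in the sample tube. Capillaries replace the gel, but the hot SDS step remains, and it can erase the signal of a membrane-associated protein despite a globular fold and good solubility. I would see a flat trace and wrongly fault the antibody. Normal internal standards wouldn't alert me.

So heating becomes a variable in run one. I'll sonicate both cell lines on ice with protease inhibitors, combine the lysates with the kit's reducing SDS mix, and split them. One set follows the kit, and the other rests at room temperature for 10–15 minutes. Purified protein gets both treatments too. Matched amounts go promptly onto the same plate at one antibody concentration.

Apparent size may shift without heat, so the real peak is whichever disappears in the knockout. I'll titrate using the treatment that maximizes it, defaulting to the kit if they match. The precedent is just one protein on conventional blots, which is why I need both sets. Two flat traces would mean only "not detected."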